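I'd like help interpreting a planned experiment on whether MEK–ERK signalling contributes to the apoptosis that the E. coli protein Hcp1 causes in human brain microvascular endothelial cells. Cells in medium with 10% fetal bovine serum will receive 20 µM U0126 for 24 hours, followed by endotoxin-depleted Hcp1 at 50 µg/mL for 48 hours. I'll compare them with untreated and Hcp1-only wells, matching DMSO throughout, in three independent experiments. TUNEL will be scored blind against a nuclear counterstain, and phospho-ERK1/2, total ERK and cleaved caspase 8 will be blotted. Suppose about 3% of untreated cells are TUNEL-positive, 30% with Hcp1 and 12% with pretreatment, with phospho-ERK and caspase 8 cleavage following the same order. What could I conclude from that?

Let's subtract the baseline first. Hcp1 adds 27 percentage points of TUNEL positivity, and only 9 after pretreatment, so we lose about two-thirds of the effect.

Could prolonged U0126 itself kill cells by removing survival signalling? It could, although serum supplies other survival signals. But added death would raise our 12%, making us underestimate protection. To fake a rescue, it would have to strip away vulnerable cells during medium changes or staining washes. Going from 30% to 12% that way means losing about two-thirds of the positive cells, beyond any loss with Hcp1 alone. That is unlikely without visible detachment or lower nuclear counts, and a U0126-only well would size it easily.

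What else do our additions do? DMSO is matched, serum is common to all wells, and endotoxin depletion addresses the main protein contaminant. Fixation and labelling are shared too, while caspase 8 cleavage independently supports apoptosis. U0126 is the least inert of these, since at 20 µM it can also inhibit MEK5 and act as an antioxidant. Those actions could supply some protection, but Hcp1 raises phospho-ERK and the drug lowers it in step with death, making the intended target the likeliest explanation.

We can therefore conclude that U0126 substantially reduces Hcp1-induced apoptosis, supporting a contribution from MEK–ERK, probably upstream of caspase 8 cleavage. The remaining death needn't be ERK-independent, because phospho-ERK also remains above baseline. An unrelated MEK inhibitor, such as trametinib, would firm up the attribution.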